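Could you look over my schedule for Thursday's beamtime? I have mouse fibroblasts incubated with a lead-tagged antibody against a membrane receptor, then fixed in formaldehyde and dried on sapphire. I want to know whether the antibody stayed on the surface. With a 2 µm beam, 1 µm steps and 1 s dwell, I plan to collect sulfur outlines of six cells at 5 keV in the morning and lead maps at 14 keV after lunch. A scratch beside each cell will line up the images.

Swap the morning and afternoon, so that all six lead maps are done before those fibroblasts see 5 keV. With settings like yours, cells can contract during the sulfur scan despite being fixed and dry. Your afternoon maps would then place surface antibody inside the morning's outlines. Lining up the scratch won't help, as it stays put while the cell edge moves. Not every lab sees this, so photograph your cells before and afterwards to find out whether you do.

Set focus and dwell on cells you can sacrifice, and keep whole spectra at 14 keV. If zinc outlines the cells well, you can stop there. Otherwise, go to 5 keV and cut the dwell as far as contrast allows, since shrinkage can affect that map too.

Fit both datasets and align them on the scratch. Where zinc and sulfur edges disagree by more than about 2 µm, trust the zinc or your starting photograph.

Lead Mα at 2.35 keV also contaminates sulfur Kα at 2.31 keV. Where the maps coincide, subtract the lead Lα map, scaled using a sulfur-free lead standard. Elsewhere, outline with phosphorus.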